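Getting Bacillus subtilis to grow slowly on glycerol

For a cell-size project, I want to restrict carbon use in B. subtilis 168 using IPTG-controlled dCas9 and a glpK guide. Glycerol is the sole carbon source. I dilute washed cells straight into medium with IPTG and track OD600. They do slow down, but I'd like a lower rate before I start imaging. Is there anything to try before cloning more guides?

Try withholding IPTG until the cells have just entered exponential growth on glycerol. With a gene needed for the only carbon source, a head start on repression can weaken the effect, perhaps because poorly repressed cells take over. The same dose given later can nearly halve the minimum rate. Leave more than three doublings before the plateau so existing GlpK gets diluted, and locate the slowest stretch using sliding slopes of ln(blanked OD), checked against a density-matched non-targeting control. Support is slim and comes from Pseudomonas, so keep your current schedule for comparison.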